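Calcium keeps spiking in stimulated cells whose ORAI entry channels carry blocking mutations, even when the standard influx trace is flat. An undetectable inflow probably sustains the spikes, since deleting all three channel types ends them. A block can thus pass one test while remaining inadequate for the process under study.

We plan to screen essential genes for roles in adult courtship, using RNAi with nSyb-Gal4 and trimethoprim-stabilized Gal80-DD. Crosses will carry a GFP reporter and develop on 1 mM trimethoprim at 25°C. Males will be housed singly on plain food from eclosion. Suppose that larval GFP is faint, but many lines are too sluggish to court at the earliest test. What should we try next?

Shutdown is being judged by a proxy, and activity that barely registers on one readout can still drive another. GFP corresponds to the influx trace, and neuronal development to the spiking. Early RNAi may have injured these males, so dropping their lines could discard real courtship genes.

Gal80-DD with trimethoprim leaves nSyb-Gal4 substantially active at 25°C. In this system, cooler rearing tightens control.

1. Vortex trimethoprim into molten food at 50°C to 1 mM.
2. Repeat the crosses, including control RNAi, at 18°C through pupation.
3. Put newly eclosed males on plain food at 25°C.
4. Confirm that day-1 climbing matches controls, however well the line ecloses.
5. Score each knockdown's own cellular defect in larvae and new adults, whatever the GFP shows, before interpreting courtship.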